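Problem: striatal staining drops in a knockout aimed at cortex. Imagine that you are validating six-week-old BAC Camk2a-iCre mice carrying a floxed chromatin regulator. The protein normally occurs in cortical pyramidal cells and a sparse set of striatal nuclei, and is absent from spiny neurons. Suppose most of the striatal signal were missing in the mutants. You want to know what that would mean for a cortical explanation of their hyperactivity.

A quick report would say that the striatal cells died or changed in response to the cortical defect, and would overlook direct deletion. This line recombines in about eight of every ten striatal cholinergic interneurons. If they express the regulator, expect them to lose it.

To resolve this, double-label matched rostral dorsal sections from mutants and Cre-negative littermates for the regulator and choline acetyltransferase (ChAT). Use the controls to see whether the sparse nuclei are cholinergic. Then tally each marker separately per square millimeter in both groups. Fewer regulator-positive nuclei alongside a normal ChAT density indicates that the interneurons have survived without the protein.

Cortical viral Cre or ChAT-Cre is a reasonable first attempt at separating the two sites. ChAT-Cre also acts outside the striatum, notably in the basal forebrain, so expression of your gene in those cholinergic neurons would call for a striatum-restricted manipulation or local rescue.

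If the interneurons have lost the regulator, list both populations as possible sources of hyperactivity and test a deletion confined to cortex next.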